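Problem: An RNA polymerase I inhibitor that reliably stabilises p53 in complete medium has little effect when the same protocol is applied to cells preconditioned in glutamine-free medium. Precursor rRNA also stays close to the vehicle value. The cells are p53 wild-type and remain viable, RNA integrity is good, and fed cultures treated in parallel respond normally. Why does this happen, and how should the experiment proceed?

Most likely, your usual dose is no longer effective without glutamine. Stabilising p53 by this route depends on newly made RPL5 and RPL11, with 5S rRNA, being diverted from ribosome assembly to bind MDM2. Unchanged precursor suggests that this stress never began. Why the cells resist is unresolved, but both proteins are still made when only glutamine is withdrawn, so failed translation is unlikely.

Run a dose response before inferring a downstream block. Compare 4, 0.2 and 0 mM glutamine in the same base medium with dialysed serum and matched pH, keeping your usual preconditioning time. For CX-5461, try vehicle, 1, 3 and 10 µM, since 10 µM can restore both responses where 1 µM fails. That may not hold for your line or serum, and other inhibitors need their own titration. Measure transcription at 1 to 2 hours with a 30 to 60 minute EU pulse, and precursor, p53 and p21 at about 8 and 24 hours. Choose the lowest dose that lowers precursor and raises p53 against that medium's own vehicle.

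Measure 47S with primers near the start of the 5′ ETS, using DNase-treated RNA from equal cell numbers, a spike-in and no-RT controls. Also compare the vehicle groups directly, since normalising each to itself hides a fallen baseline. Low precursor and weak nucleolar EU in starved vehicle cells would mean there is little to inhibit. Plentiful precursor with weak EU suggests instead that processing has stalled, so old transcripts linger and qPCR no longer reports synthesis. In that case, use EU as the readout. Strong EU that persists with drug points to an ineffective dose.

Include a starved group given 4 mM glutamine back a few hours before dosing, to test reversibility. Phospho-S6K will track mTORC1, and EdU will reveal any loss of S phase, which matters particularly for CX-5461 because it also activates p53 through DNA damage. If a high dose restores p53, confirm nucleolar stress by checking γH2AX, testing whether RPL5/RPL11 knockdown removes the response, and comparing a separately titrated inhibitor such as BMH-21.

Include 10 µM nutlin-3 in each medium as well. It should still raise p53 in starved cells, showing that the missing piece is the upstream stress signal. If it fails too, or precursor falls without p53 rising, look downstream: check translation by puromycin incorporation, and use shorter or milder starvation.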